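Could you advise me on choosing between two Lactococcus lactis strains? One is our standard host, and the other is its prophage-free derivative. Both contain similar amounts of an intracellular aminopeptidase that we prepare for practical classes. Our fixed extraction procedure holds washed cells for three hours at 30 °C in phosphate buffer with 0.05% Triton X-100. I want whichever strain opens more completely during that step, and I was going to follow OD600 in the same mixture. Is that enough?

Yes, use that assay. Triton causes trouble when you are asking whether a genetic change alters the cells' own tendency to lyse, because permeabilizing the membrane can conceal a difference. For that question, I would cross detergent with temperature and look closely at plain buffer at 37 °C. Your extraction, however, always uses Triton at 30 °C. Any difference that vanishes in your assay also vanishes in your process, so nothing relevant is being hidden.

Prepare at least three independent cultures of each host, harvesting and washing as you normally do. Match their starting densities in extraction buffer, include cell-free blanks, and read OD600 every 15 minutes for the three hours. Subtract the blanks and express lysis as 100 × (1 − ODt/OD0).

Compare the final values against the variation among cultures, then repeat on a different day. Measure aminopeptidase activity in the cleared supernatants too, since turbidity only approximates release. Choose the host that reproducibly does better, and keep your present one if they tie.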